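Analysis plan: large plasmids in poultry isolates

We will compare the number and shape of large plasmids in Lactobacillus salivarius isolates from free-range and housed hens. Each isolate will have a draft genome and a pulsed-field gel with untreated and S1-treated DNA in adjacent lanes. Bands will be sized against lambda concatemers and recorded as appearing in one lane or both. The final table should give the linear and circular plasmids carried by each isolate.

Band totals will be treated as minimum counts. In this species, a band common to both lanes can conceal a circle of similar size that leaves the well only when S1 opens it.

Exact counts will rest on Southern blots of equally loaded lanes, transferred with their wells. We will identify candidates among unplaced contigs, prioritizing those with replication genes, and test suspected circles by outward PCR and junction sequencing. Each candidate will receive its own probe, checked for cross-hybridization, even where assembled lengths differ.

A signal that passes from the well to another plasmid's band after S1 will be scored as an additional plasmid. A signal at the band in both lanes will be scored as one replicon with topology pending. Band intensity will not affect scoring.

We will assign topology with a single restriction cut distant from any putative ends. One full-length fragment will mean circular, and two shorter fragments will mean linear, allowing that a probe may detect just one.

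Isolates whose assembly and blots identify the same replicons will receive exact counts, and the rest will be tabulated as "at least" the number detected.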